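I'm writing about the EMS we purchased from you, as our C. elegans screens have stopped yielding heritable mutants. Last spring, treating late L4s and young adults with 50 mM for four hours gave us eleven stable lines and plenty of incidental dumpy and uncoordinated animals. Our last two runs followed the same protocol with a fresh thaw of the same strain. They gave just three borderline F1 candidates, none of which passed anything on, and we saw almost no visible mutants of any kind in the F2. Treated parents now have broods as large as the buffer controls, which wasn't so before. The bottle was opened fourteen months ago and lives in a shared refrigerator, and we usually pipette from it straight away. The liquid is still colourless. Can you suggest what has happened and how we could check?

Your EMS has most likely hydrolysed and lost much of its activity. Opening a cold bottle lets moisture condense inside, and water slowly converts EMS to ethanol and methanesulfonic acid. Both are colourless, so the liquid still looks normal. The full broods and missing dumpy and uncoordinated animals both point to a low effective dose, and your three candidates were probably ordinary variation.

I would replace the bottle, since raising the dose would be guesswork. To confirm the cause, split one batch of late L4s between old EMS, new EMS and buffer, using your usual 50 mM for four hours. Compare broods and unhatched eggs from about ten parents each, which should give an indication within a few days. Then single 100 to 200 F1s per group and look for visible mutants in the F2. If only the new bottle works, you have your answer, and those worms can start your next screen.

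If both fail, check mixing and staging. EMS sinks as oily droplets, so dissolve 20 microlitres completely in 2 ml of M9 just before use, then add 2 ml of washed worms and rotate at 20°C. Make sure most animals show the pale vulval crescent of an L4. If those are right, treat N2 alongside your strain to check the new thaw.

Store the new bottle as labelled, tightly capped inside a sealed container with desiccant. If it is kept cold, let it reach room temperature before opening it in the fume hood. Buying small bottles, dating them and checking embryonic lethality on every run will help you catch a weak treatment before spending weeks screening.

Please treat the old stock as fully hazardous and send it to chemical waste. Soak contaminated tips and tubes for 24 hours in 0.1 M sodium hydroxide with 20% sodium thiosulfate, or follow your local procedure.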